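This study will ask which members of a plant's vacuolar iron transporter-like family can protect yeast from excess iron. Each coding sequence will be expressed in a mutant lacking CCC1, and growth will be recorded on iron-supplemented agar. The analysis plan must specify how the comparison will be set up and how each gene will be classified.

All primary calls will be made in DY150 Δccc1, a W303 derivative. Medicago truncatula VTL4 and VTL8 give partial rescue in this background and none in BY4741, so relying on BY4741 could misclassify working proteins.

Candidates will be expressed from pYES2 and spotted in fivefold dilutions on uracil-free synthetic galactose medium, with and without 5 mM FeSO4. Controls will comprise wild type, the empty-vector mutant, Arabidopsis VIT1 and, where obtainable, VTL4 or VTL8, since VIT1 alone does not establish sensitivity to VTLs.

A gene will be classed as rescuing if it reproducibly improves growth on iron over the empty-vector mutant. Wild-type growth will not be required. Failure to grow without added iron will prompt routine troubleshooting. A candidate that fails where a known VTL succeeds will be examined for expression and localisation.

Any properly controlled positive already available from BY4741 will be accepted. Negatives from that strain will be classed as unresolved and rerun with the controls in both backgrounds together, from zero to above 5 mM FeSO4.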